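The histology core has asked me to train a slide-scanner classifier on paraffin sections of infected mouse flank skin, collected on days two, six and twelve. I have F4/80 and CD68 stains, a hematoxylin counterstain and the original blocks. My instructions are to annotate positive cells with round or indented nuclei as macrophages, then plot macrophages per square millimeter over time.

The classifier will inherit whatever my labels mean, so I must check them first. Inflamed mouse skin can contain mononuclear-looking Ly6G+ cells that carry both F4/80 and CD68 yet probably do not come from monocytes. They can build up after monocytes do, so day twelve could be my most inflated point. Adding a Csf1r reporter would not help, as they express that too.

I will request new sections from every time point, co-stained for F4/80, CD68 and Ly6G with clone 1A8. I need the signals on the same section to assign them to individual cells. Gr-1 will not do, because it also binds Ly6C on monocytes.

Then I will train separate Ly6G+ and Ly6G− classes, leave overlapping cells unresolved and plot both densities. Only the Ly6G− class is a candidate for "monocytes/macrophages," and I will name the other by its markers. If fresh tissue becomes available, Ly6G/Ly6C flow cytometry, ideally in CX3CR1 reporter mice, can support the assignment.

The full phenotype is known from just one viral model. If co-stained cells are rare in our blocks, the original annotations will serve.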